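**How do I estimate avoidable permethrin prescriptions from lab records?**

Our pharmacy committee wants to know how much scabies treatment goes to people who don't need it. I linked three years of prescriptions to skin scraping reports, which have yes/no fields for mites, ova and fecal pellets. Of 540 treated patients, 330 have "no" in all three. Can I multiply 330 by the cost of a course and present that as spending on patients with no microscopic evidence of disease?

**Best answer:** Those fields cannot yet support that label. Scrapings often contain only mites sliced by the blade or shells left after hatching, and your reports have nowhere to list either. Some of your 330 may have had visible evidence.

Start by asking the microscopists what they did with loose legs, mouthparts, body pieces and broken shells. If they reliably entered them as mites or ova, this gap disappears.

If they didn't, have any surviving slides reread with mite fragments and eggshell fragments defined and scored separately. Failing that, present 210/540, or 39%, as the minimum that microscopy could have confirmed. Say that the others had none of the three listed findings recorded and that fragments had no field.

Up to about a third of positive slides could be hidden, but don't rescale your count, because that figure is uncertain and may not transfer. Ask the lab to add both fields and compare positivity with and without them.

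Finally, drop "avoidable." Scrapings can miss an infestation altogether, so unconfirmed treatment may still have been needed.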